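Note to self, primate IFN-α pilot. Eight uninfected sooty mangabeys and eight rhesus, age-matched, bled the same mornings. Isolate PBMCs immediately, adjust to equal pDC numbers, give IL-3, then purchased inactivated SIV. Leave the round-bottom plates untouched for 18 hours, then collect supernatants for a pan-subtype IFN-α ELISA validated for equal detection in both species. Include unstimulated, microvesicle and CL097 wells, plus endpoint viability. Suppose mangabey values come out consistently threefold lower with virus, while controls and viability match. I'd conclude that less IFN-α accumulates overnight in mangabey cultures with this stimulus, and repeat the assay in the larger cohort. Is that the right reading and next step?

The claim is limited to how much IFN-α is present after 18 hours with one stimulus, which is what an endpoint supernatant measures. The question is whether anything could produce a threefold gap without that claim being true.

Unequal antibody recognition would be the obvious candidate, especially if the species make different subtypes, but the ELISA covers the subtypes and is validated for equal detection. Different pDC frequencies are handled by equalising their numbers. Age matching, shared bleeding mornings and immediate isolation remove the main handling differences, and using uninfected animals excludes the effects of ongoing SIV infection.

Could the mangabey cells simply be in worse condition? IL-3 supports pDC survival, and viability matches. Bulk viability says little about so rare a population, but equal CL097 responses argue that the pDCs are present and capable of responding through TLR7. Matching unstimulated and microvesicle wells make background activation or vesicles in the virus preparation unlikely explanations.

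What about the untouched plates? Cells settle together in round-bottom wells, which favours the contact and local feedback that support interferon production, and both species get the same treatment. Mangabey cultures might respond later, take up virus less efficiently, or consume more of the interferon they make. Equalising pDCs may also leave different numbers of bystander cells. Any of these could explain lower accumulation, but none would contradict it. They would matter for a claim about intrinsic output per pDC or about protection from disease, and neither is being made.

Similarly, the purchased virus might engage rhesus receptors better, but the conclusion is already confined to this stimulus. A time course or second strain would address mechanism or generality, and neither is needed before confirming the observation.

That leaves sampling variation. A consistent threefold difference with eight animals per species is good grounds for continuing, although its size may shift with more animals, which is what the next stage will establish. The reading is right as worded, so repeat the assay unchanged in the larger cohort.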